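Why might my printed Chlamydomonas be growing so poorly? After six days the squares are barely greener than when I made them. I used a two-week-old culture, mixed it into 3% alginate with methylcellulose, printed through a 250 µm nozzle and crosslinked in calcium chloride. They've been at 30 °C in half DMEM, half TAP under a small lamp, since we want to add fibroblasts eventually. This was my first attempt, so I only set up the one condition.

The half DMEM is my main suspect, probably made worse by an old starter culture. In order of likelihood, I'd consider these causes:

- The medium is too salty. Chlamydomonas is a freshwater alga, and your blend is roughly 200 mOsm/kg, several times TAP. Establish the prints in plain TAP before introducing DMEM.
- The starter was past its best. At two weeks, cells are well into stationary phase and recover slowly. Use a two- to three-day-old culture, pelleted gently and mixed in at about 5 million cells per mL of ink.
- The light is unsuitable. Aim for 50 to 100 µmol photons per square metre per second at the gels, and check that the lamp isn't heating them. They tolerate 30 °C, but 25 °C leaves more margin.
- Crosslinking was too long. About 5 to 10 minutes in 100 mM calcium chloride is enough, followed by two rinses in TAP.

Today, move half of your squares into plain TAP under the same lamp. Greening within three to five days points to the medium. Look under a microscope too: small green clusters mean the cells are dividing, green single cells suggest they have stalled, and bleached cells are probably dead.

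Next time, print from a fresh culture and make the second TAP rinse a five-minute soak. Going straight from strontium crosslinking into RPMI-based medium can slowly kill Scenedesmus, and a soak in algal medium prevents that. It may not matter in your system, so put a few unsoaked squares into 50% DMEM to check.

Put three soaked squares each into TAP, 25% DMEM and 50% DMEM, with unprinted cells in liquid TAP alongside. Change the medium every two or three days and photograph daily against white paper. If even the liquid culture struggles, look at the lamp or starter. If it grows but none of the prints do, look at ink preparation and crosslinking.

For the fibroblasts, let the prints green in TAP for five to seven days, then step up the DMEM over a few days. If they still stall, or you need long runs at 37 °C, try Chlorella sorokiniana, which handles those conditions better.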